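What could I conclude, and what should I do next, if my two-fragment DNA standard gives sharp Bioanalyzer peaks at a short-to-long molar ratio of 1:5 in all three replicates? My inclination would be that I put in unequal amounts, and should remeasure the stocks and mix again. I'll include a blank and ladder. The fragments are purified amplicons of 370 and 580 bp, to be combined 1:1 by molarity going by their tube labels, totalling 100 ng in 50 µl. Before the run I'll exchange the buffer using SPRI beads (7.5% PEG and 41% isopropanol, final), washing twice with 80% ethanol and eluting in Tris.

A ratio of 1:5 requires either that the fragments entered the tube unequally or that something afterwards treated them very differently. They share the tube, washes and chip well, leaving length and stock of origin as the main differences between them.

Length matters most obviously at the beads. In PEG and salt alone, 7.5% PEG could place the size cutoff in the range of a few hundred base pairs, reproducibly favouring 580 bp over 370 bp. This mixture, however, also contains 41% isopropanol. That is about the proportion used for ordinary DNA precipitation, and together with PEG and the bead buffer's salt it pushes the cutoff far below either fragment. Both should bind efficiently, remain bound in 80% ethanol and elute readily in Tris. A fivefold selective loss is therefore implausible under these conditions.

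Length also affects the readout, since a longer molecule binds more dye. Confusing mass with molarity would introduce a factor of only 580/370, or about 1.6. Both fragments lie well inside the sizing range and away from the markers, and ordinary quantification error is much smaller than fivefold. An error in marker quantity would scale both peaks together. Sharp peaks argue against substantial degradation or gross overloading, while a clean blank and normal ladder would leave little reason to suspect the run.

The stocks, by contrast, each carry their own unverified label. Residual primers or nucleotides can inflate an absorbance reading, evaporation can concentrate a stored sample, and a dilution can be recorded wrongly. Any such error would pass into all three replicates, so their agreement argues against a random pipetting slip while fitting a wrong concentration well. The ratio alone cannot identify which stock is responsible.

Unequal input is thus the best reading of that result. The sensible response is the one already intended: remeasure both stocks with a double-stranded DNA dye, convert to molarity and mix again, leaving the bead exchange as it is.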